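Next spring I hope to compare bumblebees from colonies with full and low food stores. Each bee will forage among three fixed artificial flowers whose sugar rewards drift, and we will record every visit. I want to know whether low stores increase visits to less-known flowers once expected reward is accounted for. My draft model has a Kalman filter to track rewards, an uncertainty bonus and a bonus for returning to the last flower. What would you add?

I would add a second fit that lets repetition extend beyond one visit. In healthy people choosing among four drifting options, that change improves fit and moves tyrosine's estimated exploration effect from around zero to a borderline decrease. Whether bees show anything comparable needs checking, since your food-store effect could then be too high or too low.

1. Give every flower a trace H, starting at zero each session. After each visit, apply H ← H + α(chosen − H), with chosen set to 1 for the visited flower and 0 for the rest.
2. Replace your last-flower bonus with ρH, estimating strength ρ and a rate α between 0 and 1. Let both vary with food stores, and leave the rest unchanged.
3. Compare leave-one-out prediction and the exploration effect. Keep your draft if fit ties and α is near 1 in both groups. If the trace wins with the same effect, use it and note the agreement.
4. If the effect moves, fit both models to simulated bees with known changes in exploration, ρ and α, alone and in combination.

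Rely on the trace estimate if it untangles those changes and predicts real visits better. Otherwise, give both estimates and state that the effect depends on the model.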